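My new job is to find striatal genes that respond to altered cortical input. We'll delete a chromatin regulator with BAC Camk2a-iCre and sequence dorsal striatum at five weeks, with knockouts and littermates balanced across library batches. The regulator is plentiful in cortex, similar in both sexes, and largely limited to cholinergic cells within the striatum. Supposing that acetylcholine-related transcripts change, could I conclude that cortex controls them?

Batch effects are the obvious worry, but balancing the genotypes keeps batch from posing as deletion. What bothers me more is calling an effect indirect when I haven't shown that the responding tissue keeps its own gene. Cre leaves a permanent mark wherever it has been active, however briefly, and a driver's usual description can omit cells too scarce to catch the eye.

My responding tissue contains just such cells, and they're the ones that express the regulator. If they lose it, their transcripts could change directly, and I'd be crediting cortex with a local effect.

With this line I have to expect that. It reaches about 80% of striatal cholinergic interneurons, so efficient deletion should remove 80–90% of the positive nuclei even if every cell lives. The sequencing alone couldn't locate the cause.

I'll stain a reporter cross for choline acetyltransferase (ChAT), then compare regulator-positive and ChAT-positive densities in knockouts and Cre-negative littermates. Lost protein with steady ChAT counts would mean deletion in living interneurons. To test cortical control, I'll inject viral Cre into the cortex of floxed mice, confirm that the striatal protein remains, and see whether the same transcripts move.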